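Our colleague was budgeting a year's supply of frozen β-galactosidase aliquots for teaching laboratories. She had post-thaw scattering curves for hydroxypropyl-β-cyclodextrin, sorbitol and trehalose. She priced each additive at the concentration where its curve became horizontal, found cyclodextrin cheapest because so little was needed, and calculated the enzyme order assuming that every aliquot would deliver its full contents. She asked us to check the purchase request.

Both the price comparison and the order size depend on soluble yield, which these curves do not supply. Enzyme can precipitate before the first reading, and an additive that arrests further particle growth then gives a horizontal line over an almost total loss. Small doses benefit certain proteins, but her enzyme might need tens of times more.

We recommend holding the order for one more freezing run. She should cover each additive from well below 1 mM through tens or hundreds of millimolar, thaw the tubes and pellet the insoluble material, preferably with a brief ultracentrifuge run. Dividing supernatant absorbance A by the absorbance A₀ of enzyme that was never frozen gives the yield, and 1 − A/A₀ gives the loss.

Each additive should then be priced at the dose where that loss disappears. The cheapest choice may change, since suppressing growth and preventing precipitation need not rank additives alike. Because the classes need working enzyme, she should assay activity in the chosen formulation before fixing the quantity to buy.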